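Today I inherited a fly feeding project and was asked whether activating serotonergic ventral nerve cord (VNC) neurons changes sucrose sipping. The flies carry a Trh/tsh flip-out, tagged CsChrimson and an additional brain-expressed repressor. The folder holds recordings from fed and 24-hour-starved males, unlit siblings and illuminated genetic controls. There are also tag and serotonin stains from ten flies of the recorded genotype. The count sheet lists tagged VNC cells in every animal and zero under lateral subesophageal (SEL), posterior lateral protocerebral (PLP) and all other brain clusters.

I first need to know which cells any effect would belong to. The ordinary Trh-Gal4/tsh flip-out can leave a few SEL and PLP neurons labeled, and the SEL ones sit where sugar-responsive cells are found. When that happens, a feeding change belongs to the combined population. Here the counts are zero throughout the brain, they come from the recorded genotype, and the VNC signal shows that the stain worked. I can treat this as a VNC manipulation and do the usual analysis.

I will start by copying the light settings into the methods, including intensity, pulse length and whether food contact triggered the pulse. Timing matters because VNC serotonin slows locomotion, which could change how flies reach the food.

Next I will calculate a median sip duration and a median inter-sip interval for each fly. Keeping them apart distinguishes longer sips from shorter pauses, and using the fly as the unit stops a busy feeder from dominating.

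Within each hunger state, I will compare the activated group with its unlit siblings and then with the illuminated genetic controls. The first comparison holds genotype constant, while the second accounts for the light itself.

If the values look roughly normal, I will use Cohen's d, the difference in means over the pooled standard deviation. If they do not, I will use Cliff's delta, P(test > control) − P(test < control). I will plot the estimates with 95% confidence intervals, with fed and starved groups side by side.

If sipping changes against both controls, I will write that activating serotonergic VNC neurons changes that measure in males eating sucrose, giving the direction and hunger state. Whether it acts through movement can remain an open question. The existing images and counts will go in the figure, and I need no new crosses to support the location.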